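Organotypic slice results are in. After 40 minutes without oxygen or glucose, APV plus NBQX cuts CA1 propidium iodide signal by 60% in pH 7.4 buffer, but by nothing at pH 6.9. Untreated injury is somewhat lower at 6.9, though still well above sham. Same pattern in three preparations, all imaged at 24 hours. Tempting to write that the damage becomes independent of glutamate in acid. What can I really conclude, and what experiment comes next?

You can conclude that APV plus NBQX gives no detectable protection at pH 6.9 at 24 hours. Glutamate independence goes further than your data. Support the narrower claim by testing the drug-by-pH interaction, with preparation as the replicate.

There are three main explanations, which could coexist:

- Acid has probably done part of APV's job already, since protons inhibit NMDA receptors. That fits the lower untreated injury.
- Acid may recruit another injury route, with ASIC1a the leading candidate. Glutamate directly potentiates this channel in mild acid, so it could still do damage despite your blockers. This route is more convincing if blocker-treated slices fare worse at 6.9 than at 7.4, so compare those absolute signals now.
- Excitotoxicity may be postponed until pH recovers, which matters if your blockers came out with the acid.

Check your APV bottle too. The L-isomer in DL-APV also potentiates ASIC1a, though whether enough to cancel protection is uncertain.

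Next, repeat the deprivation at both pH values with vehicle, 50 µM D-APV plus NBQX, an ASIC1a blocker and the combination. If you used DL-APV, run it alongside. Use about 100 nM synthetic PcTx1 with 0.1% BSA to limit sticking. Include acid alone and, if you previously washed them out, an arm keeping the glutamate blockers through recovery. Image at 24 and 48 hours to separate protection from delay, and measure buffer pH after gassing. Measure glutamate in the buffer too, since receptor blockade may raise it during deprivation, even with D-APV.

Rescue by PcTx1 would implicate ASIC1a without excluding glutamate, and rescue by prolonged blockade would mean glutamate still matters. If D-APV/NBQX protects only alongside PcTx1, ASIC injury was probably masking a glutamate receptor contribution. If nothing works, try 10 µM MK-801, which accumulated glutamate cannot outcompete, and remember that PcTx1 misses some heteromeric ASICs.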